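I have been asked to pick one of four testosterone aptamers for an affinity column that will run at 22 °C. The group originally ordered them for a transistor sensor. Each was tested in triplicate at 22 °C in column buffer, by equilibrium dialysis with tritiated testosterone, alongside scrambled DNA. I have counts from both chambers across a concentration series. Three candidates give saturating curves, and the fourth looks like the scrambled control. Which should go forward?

I will subtract the scrambled background, fit bound = Bmax·c/(KD + c) against free testosterone c, and take the tightest binder. A flat curve would worry me on a sensor that reports refolding, because temperature can silence or reverse that signal while binding persists. There I would compare candidates at several controlled temperatures. These counts, however, come from dialysis, which detects bound hormone whether or not the DNA changes shape, and they were collected under the column's conditions. The fourth candidate binds too little to be useful, so I can drop it.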